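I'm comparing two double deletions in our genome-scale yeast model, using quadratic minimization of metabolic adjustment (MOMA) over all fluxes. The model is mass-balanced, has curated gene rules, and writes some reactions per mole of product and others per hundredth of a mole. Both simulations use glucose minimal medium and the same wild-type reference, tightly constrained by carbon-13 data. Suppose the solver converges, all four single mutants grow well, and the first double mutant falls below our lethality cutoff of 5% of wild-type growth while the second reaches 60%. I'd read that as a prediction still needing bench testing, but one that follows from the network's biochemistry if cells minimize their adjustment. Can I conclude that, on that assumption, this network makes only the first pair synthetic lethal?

The conclusion requires the growth predictions to depend only on the biochemistry and the assumption of minimal adjustment. Mass balance and curated gene rules support the network, the carbon-13 data limit ambiguity in the reference, and a converged, strictly convex problem has a unique solution. Viable single mutants satisfy the other requirement for synthetic lethality.

What remains is the meaning of "minimal". Quadratic MOMA minimizes the sum of squared flux changes, which treats reactions evenly when their fluxes are expressed on a comparable basis. Here they are not. A reaction written per hundredth of a mole needs a numerical flux 100 times larger to carry the same material. The same physical change therefore incurs 10,000 times the penalty.

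Such rescaling leaves mass balance and the physically feasible states intact, so it would not affect maximum growth in flux balance analysis. It does change which state lies closest to wild type. For example, two equivalent bypasses would share a diverted flux equally if written alike, but about 10,000 to one if one were written per hundredth of a mole. The optimizer may likewise sacrifice growth to avoid changing a heavily weighted reaction.

Using one model for both double mutants does not cancel this effect, because different deletions require different rerouting. Nor is the gap between 5% and 60% protective against weights differing by four orders of magnitude. The calls may prove correct, but a chemically identical model written differently could give different ones.

The conclusion therefore does not yet follow. Express all fluxes on a common molar basis, converting bounds and reference values accordingly, and rerun the four single and two double deletions. Only if the pattern persists should the first pair alone be reported as predicted synthetic lethal, under that stated distance measure.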